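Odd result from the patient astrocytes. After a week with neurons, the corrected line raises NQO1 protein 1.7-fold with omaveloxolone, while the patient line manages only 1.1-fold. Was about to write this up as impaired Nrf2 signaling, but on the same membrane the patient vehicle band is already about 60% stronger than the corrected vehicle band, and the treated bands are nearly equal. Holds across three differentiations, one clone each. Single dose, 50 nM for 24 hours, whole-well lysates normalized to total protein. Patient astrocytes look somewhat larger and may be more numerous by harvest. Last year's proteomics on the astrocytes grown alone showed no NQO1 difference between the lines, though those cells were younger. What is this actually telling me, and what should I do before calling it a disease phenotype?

Your patient cultures have higher basal NQO1 and reach the same treated level (1.6 × 1.1 is about 1.8, versus 1.7). That suggests limited headroom rather than impaired signaling.

The baseline could reflect more astrocyte protein per lysate, real Nrf2 activation or a clonal quirk. Check composition first by reprobing for ALDH1L1 and a neuronal marker, then imaging NQO1 per astrocyte. Extra astrocytes alone wouldn't readily explain the smaller fold change, so also exclude blot saturation with a lysate dilution series.

Next, run 10 to 300 nM omaveloxolone in age-matched monocultures and co-cultures, measuring NQO1, GCLM and HMOX1 mRNA. This tests for a shared ceiling and separates age from neuronal influence, which the old proteomics can't. Run the monocultures in both astrocyte and co-culture medium, since neuronal medium based on Advanced DMEM/F12 can itself raise basal Nrf2, though that would explain your gap only if the lines respond to it differently. Call it a phenotype once it holds per astrocyte in independent clones, ideally including another patient.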